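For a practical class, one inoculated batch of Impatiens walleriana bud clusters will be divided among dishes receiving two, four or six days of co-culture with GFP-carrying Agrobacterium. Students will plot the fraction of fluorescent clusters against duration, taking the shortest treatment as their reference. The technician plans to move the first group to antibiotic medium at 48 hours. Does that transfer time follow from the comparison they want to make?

It does. Each point is fluorescent clusters divided by starting clusters, and the effect of extra time is a longer group's fraction minus the reference fraction. That subtraction measures the gain over two days only if the reference really receives two days.

Stopping so early is a mistake when the aim is to obtain transformants, since these clusters express no GFP after one or two days and roughly 30% do after six or seven. Here, though, the series already includes six days, and a dark reference is part of the result. Transfer the first group at 48 hours.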